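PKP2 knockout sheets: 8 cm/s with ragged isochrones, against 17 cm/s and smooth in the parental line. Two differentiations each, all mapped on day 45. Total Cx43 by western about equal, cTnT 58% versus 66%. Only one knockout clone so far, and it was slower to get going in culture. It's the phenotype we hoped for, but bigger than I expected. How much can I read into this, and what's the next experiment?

Treat it as encouraging but preliminary. Slowing fits PKP2 loss, but one slow-growing clone and two differentiations can't separate genotype from a clonal defect. Also, at 58% and 66% cTnT, patches of non-myocytes could produce ragged conduction and exaggerate a real difference. Check whether the slower clone was replated later, too. Unpurified cultures dissociated after roughly day 20 can reconnect poorly, which could mimic your phenotype even with everything mapped on day 45.

1. Next, repeat the mapping at matched purity and replating age. Lactate select both lines to above 85 to 90% cTnT and replate at equal density on the same differentiation day, once both beat and ideally by day 18. Compare at least three paired differentiations, at the same pacing rates and analysed blind.
2. Fix the mapped sheets and stain for cTnT and vimentin. Slowing that tracks myocyte-poor patches points to composition, while slowing through continuous muscle supports your phenotype. Do this now if you kept any.
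3. Stain for Cx43, plakoglobin and N-cadherin. Equal total Cx43 doesn't show that it reaches the junctions. PKP2 loss can also reduce sodium current, so patch clamp if the junctions look normal.
4. Meanwhile, confirm loss of PKP2 protein, check the karyotype by SNP array and derive two more knockouts plus an unedited sister clone. PKP2 re-expression is the strongest test of causation, while siRNA in parental cardiomyocytes is a quicker independent check.

Look for small tears too, since weakened desmosomes can let beating sheets pull apart. A smaller difference that survives purification and matched replating, and appears in a second clone, would be convincing.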